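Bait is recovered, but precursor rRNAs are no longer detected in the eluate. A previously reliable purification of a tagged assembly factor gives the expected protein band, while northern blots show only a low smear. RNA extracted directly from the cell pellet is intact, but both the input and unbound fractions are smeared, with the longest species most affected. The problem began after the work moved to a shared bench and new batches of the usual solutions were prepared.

The likeliest cause is RNase contamination of one of the new solutions, particularly the lysis buffer or an additive. Intact RNA from the pellet and a smeared input place the damage during or just after lysis, before the beads are involved.

Remake the lysis and wash buffers with RNase-free water, unopened stocks and disposable plasticware. Autoclaving does not reliably remove RNase A. To find the source, incubate about 1 µg of intact total RNA in each solution at working strength for 30 minutes at room temperature, alongside clean water and any old buffer, then compare the rRNA bands on a gel.

If the solutions pass, suspect shared pipettes, tubes or lysis equipment, especially where plasmid minipreps are done with RNase A. Clean these with an RNase decontaminant, and use filter tips, dedicated pipettes and fresh or baked glass beads.

Less likely, a recipe error or warmer handling has given endogenous nucleases more opportunity. Check the pH, salt and magnesium, keep the lysate at 4°C and limit binding to an hour. RNase inhibitor at 100 to 200 U/ml with 1 mM DTT adds protection against RNase A, but will not rescue a badly contaminated buffer.

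Before repeating the purification, hold a small lysate cold for the usual binding time and confirm that the longest precursors survive. Then store the validated solutions in single-use aliquots.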